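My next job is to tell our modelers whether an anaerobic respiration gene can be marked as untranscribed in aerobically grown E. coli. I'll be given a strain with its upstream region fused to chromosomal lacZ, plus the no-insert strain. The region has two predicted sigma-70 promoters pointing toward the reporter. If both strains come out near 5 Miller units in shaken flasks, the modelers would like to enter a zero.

That zero would rest on the no-insert strain being the right baseline for this piece of DNA. But a fragment's own background can be half that reading or less. A couple of units of real transcription could sit on top of it and give me a perfect match. More flasks would only make the match more precise.

What I need to know is whether the signal falls when I break the promoters. I'll locate both −10 elements and swap the conserved A at −11 for T, making two single mutants and a double. Length and junctions must stay exactly as in the original fusion.

That gives me five strains, counting the intact fusion and the no-insert control. I'll put all the constructs in the same host, grow at least three independent aerobic cultures of each, and assay them together.

For the modelers' number, I'll take the intact mean minus the double mutant's mean. Its standard error is √(SE_intact² + SE_double²). I'll describe it as an estimate, since point mutants may retain a little activity. The singles will help show which element matters, though I won't require their effects to sum to the total.

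What if there's no drop? Then I write "no activity detected from these elements" and follow up. A repressed promoter can look just like its mutant, which is very relevant for an anaerobic gene grown in air. I'd retest with repression lifted, and map start sites if I still saw nothing, in case I had picked the wrong elements.

If the modelers need an answer before the mutants exist, I'll tell them that aerobic transcription is unresolved and ask them to leave the entry open. If the mutations reproducibly lower the reading, I'll tell them to enter weak aerobic transcription, even with the intact fusion sitting right on the no-insert value.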